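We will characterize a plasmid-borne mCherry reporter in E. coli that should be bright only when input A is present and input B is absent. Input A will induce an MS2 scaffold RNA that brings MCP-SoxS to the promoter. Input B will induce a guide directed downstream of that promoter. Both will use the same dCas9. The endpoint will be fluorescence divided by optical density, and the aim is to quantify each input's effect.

Both guides will carry an identical MS2 scaffold. A plain sgRNA for B would leave activation very weak even uninduced, and inducing it would depress activation even without a target. Matching restores activation, while B's downstream position keeps it repressive despite SoxS recruitment.

Because results differ between labs, we will measure all four input combinations with and without B's binding site. Failure means that B lowers activation without its site, or that the site greatly weakens activation while B is uninduced. If neither occurs and repression is adequate, we will report input effects from this design.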